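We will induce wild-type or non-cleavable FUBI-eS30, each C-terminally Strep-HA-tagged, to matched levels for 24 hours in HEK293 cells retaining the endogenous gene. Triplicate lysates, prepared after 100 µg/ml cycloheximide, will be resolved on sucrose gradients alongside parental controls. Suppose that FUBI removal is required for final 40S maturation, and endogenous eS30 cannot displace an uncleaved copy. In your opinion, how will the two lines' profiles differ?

The key is that the mutant can act dominantly. Any precursor that takes up uncleaved FUBI-eS30 is stuck under your assumptions, because endogenous eS30 cannot replace it. Precursors that receive the endogenous protein still mature, and older ribosomes persist, so 24 hours should give a partial shortage of working 40S subunits while 60S production continues.

I did consider whether the tag or extra copy could disturb assembly regardless of cleavage. Both lines carry the same tag at matched levels, so that burden is shared, and the parental profile will reveal it. To erase the contrast, the tag would have to largely prevent incorporation or cripple the wild-type fusion too. Neither is especially likely for a short, flexible tag, and an HA blot across the fractions would check both.

I expect the wild-type line to resemble parental cells, with cleaved, tagged eS30 in 40S, 80S and polysome fractions. The mutant should show a larger free 60S peak and fewer polysomes, because large subunits lack mature partners. Its 40S peak may shrink less than you expect, since stalled precursors sediment there too. The uncleaved protein should concentrate in that region and be largely absent from polysomes.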